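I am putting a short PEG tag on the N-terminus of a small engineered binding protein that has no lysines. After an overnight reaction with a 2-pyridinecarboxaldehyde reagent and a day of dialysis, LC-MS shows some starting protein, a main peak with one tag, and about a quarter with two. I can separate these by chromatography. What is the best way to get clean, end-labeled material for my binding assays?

The usual move is to collect the one-tag peak and call it N-terminal, but mass counts tags without locating them. Your protein has one terminus and no lysines, so the persistent second tag points to another reactive site. A molecule tagged only there weighs the same as your product, or nearly so. It can even arise when a doubly tagged molecule loses its terminal label.

Digest the one-tag fraction and locate the modification by tandem mass spectrometry, or change reagent. Also inspect the intact spectrum for species 18 Da heavier than the expected dehydrated conjugate, which can accompany misplaced labeling. Evidence on these adducts is sparse, and the residues involved are unidentified, so search broadly.

Before making more, run small parallel reactions with another pyridinecarboxaldehyde, a triazolecarbaldehyde, an oxazoline, and benzaldehyde with cyanoborohydride. Begin at 50 µM protein and 5 mM reagent in phosphate, pH 7.5, at 37 °C for 23 hours. Compare masses before and after a day's cold dialysis, then keep dialyzing at assay temperature. Pick whichever leaves the most verified terminal single label when you need it.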